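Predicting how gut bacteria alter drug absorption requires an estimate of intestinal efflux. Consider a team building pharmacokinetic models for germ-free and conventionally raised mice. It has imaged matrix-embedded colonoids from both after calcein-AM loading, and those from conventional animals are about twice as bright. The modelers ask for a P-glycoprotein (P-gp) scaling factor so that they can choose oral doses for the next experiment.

Halving the efflux term could move the model the wrong way. Calcein fluorescence is produced by esterases, and a microbiota can strongly induce carboxylesterases while also raising P-gp. Greater brightness is therefore compatible with greater efflux. Moreover, apical-in colonoids retain exported substrate in their lumens. The images establish neither the size nor the sign of a P-gp difference.

To obtain a usable input, grow each animal's cells on permeable inserts and verify apical P-gp and barrier integrity. Measure digoxin transport both ways, with and without tariquidar. Calculate permeability as P = (dQ/dt)/(A × C₀), where dQ/dt is the linear transport rate, A is membrane area and C₀ is initial donor concentration. The efflux ratio, basolateral-to-apical P divided by the reverse, should approach one under inhibition. Base the group comparison on inhibitor-sensitive transport.

Esterase induction remains an unproven explanation for such images, so check expression and lysate hydrolysis rates in the cultures. Until transport data exist, leave the factor undetermined and simulate doses under both higher and lower efflux.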